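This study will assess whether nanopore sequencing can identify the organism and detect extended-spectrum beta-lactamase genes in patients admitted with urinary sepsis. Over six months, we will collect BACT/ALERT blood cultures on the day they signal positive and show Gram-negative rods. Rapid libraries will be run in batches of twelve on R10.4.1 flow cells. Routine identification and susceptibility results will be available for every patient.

The decisive detail is that sampling follows the positive signal, when bacterial DNA usually outweighs human DNA. Eliminating the host share would improve yield only about 1.6-fold, and attempting it can produce contaminated libraries that disable a whole flow cell. We will therefore omit host depletion, including differential centrifugation.

Broth aliquots of 1–1.5 mL will enter the standard QIAamp BiOstic Bacteremia extraction directly, with its inhibitor removal retained. Acceptance requires an A260/230 of 2.2 or higher and an A260/280 of 1.8 or higher. Failing extracts will undergo 1.8× AMPure XP purification and be excluded if they fail again. Each barcode will receive 200 ng, quantified fluorometrically.

Adaptive sampling will be off, and human reads will be removed by alignment. Resistance analysis will target 25× coverage, calculated as the organism's bases divided by genome size, allowing roughly 15–20 hours. Phenotypic testing will still determine susceptibility.

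Because support for this workflow comes from a narrow range of settings, an initial batch with negative controls will verify host fraction, pore survival and agreement with culture.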